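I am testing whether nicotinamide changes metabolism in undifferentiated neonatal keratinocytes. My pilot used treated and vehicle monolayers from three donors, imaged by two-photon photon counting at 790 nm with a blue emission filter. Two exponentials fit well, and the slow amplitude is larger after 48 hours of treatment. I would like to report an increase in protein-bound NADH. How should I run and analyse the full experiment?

Change the excitation wavelength before collecting anything else. Keratin accounts for about a fifth of the protein in basal keratinocytes, emits in the NADH band, and decays in about 1.5 ns, so your fit can absorb it as bound NADH. Its contribution grows sharply from around 780 nm, and it lies too close to mitochondria for dependable masking.

1. Acquire at 720–750 nm and detect near 450–470 nm. This makes the largest difference.
2. Record solutions of NADH, keratin, and both together from 725 to 810 nm on your microscope. Do the same with your keratinocytes and with fibroblasts. A lifetime that approaches 1.5 ns in the keratinocytes while the fibroblasts stay low points to keratin. Fix one wavelength below that rise for every dish.
3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Clean residuals do not prove there are only two emitters, and a third term is unlikely to isolate keratin.
4. Compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) between conditions for each donor. This is more repeatable than the separate parameters, although it still contains keratin.
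5. Describe a₁/a₂ as an apparent free-to-bound ratio. If keratin provides a fraction k of the slow amplitude, you measure about (1 − k) times the true ratio, and k is unknown in cells.
6. Immunoblot treated and vehicle cultures for keratins 5 and 14. Extra keratin alone could explain your pilot.
7. If feasible, silence either keratin alongside a non-targeting control. A shorter τm at your chosen wavelength suggests residual interference, which can persist even with short excitation.

Support for this approach comes mostly from solutions and monolayers. Knockdown can itself change metabolism, pH, or viscosity, so use it to detect a problem and do not derive a correction from it. A shift that persists at short excitation with unchanged keratin abundance makes a metabolic explanation much more credible.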